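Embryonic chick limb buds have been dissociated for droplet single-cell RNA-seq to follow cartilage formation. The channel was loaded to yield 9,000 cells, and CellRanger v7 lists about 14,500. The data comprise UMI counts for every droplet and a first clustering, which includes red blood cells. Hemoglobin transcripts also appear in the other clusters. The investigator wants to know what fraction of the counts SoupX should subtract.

Every droplet samples free RNA from the suspension. Let hemoglobin make up a share b of that RNA. A cluster with N total UMIs, of which a fraction ρ is ambient, holds ρN ambient UMIs. If its cells make no hemoglobin, its expected hemoglobin count is m = ρNb. Therefore:

ρ = m / (N × b)

For intact cells, most of N is their own RNA and ρ is small. For empty droplets, m is about Nb and ρ approaches one. SoupX builds a library-wide estimate from such ratios, assuming that every cluster contains cells. This probably explains how wrongly called droplets can raise it severalfold, causing real expression to be subtracted. The 5,500 unexpected calls must therefore be examined first.

1. Empty droplets hold little RNA, so seek a separate low peak in the histogram of log UMIs per called barcode.
2. If one appears, limit the calls, which is the decisive step. Rerun `cellranger count` with `--force-cells` at about 1.2 × 9,000 = 10,800. The `--expect-cells` option cannot enforce a limit.
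3. Forcing keeps the highest-count barcodes, so a surviving piece of the low peak shows that the upper peak is included. Raise the number if no piece survives.
4. The trough separates the two populations, so use it as this library's UMI threshold.
5. Empty droplets have no markers of their own. Cluster provisionally and remove the barcodes below the threshold that lack such markers.
6. Recluster and run `autoEstCont` using the retained counts, their clusters and the whole raw matrix, which supplies b.
7. A sound estimate should barely depend on the cap, so compare several before running `adjustCounts`. Reconsider the calls if ρ far exceeds 0.10.

That last check matters because experience with this remedy is confined to one tissue. The argument also fails if the loading count is wrong or the low peak consists of real RNA-poor cells.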